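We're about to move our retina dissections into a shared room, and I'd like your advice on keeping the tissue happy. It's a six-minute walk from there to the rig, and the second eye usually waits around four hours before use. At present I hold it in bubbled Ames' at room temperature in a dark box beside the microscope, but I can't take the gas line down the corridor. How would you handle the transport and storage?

Carry both retinas over straight after dissection in sealed containers of freshly bubbled Ames', then put the spare back on carbogen in your dark box. Six minutes without gas is fine, as a retina uses little of the oxygen in 50 mL at room temperature, and your four-hour hold can stay as it is.

Bubble the medium with 95% oxygen and 5% carbon dioxide for at least 15 to 20 minutes beforehand. Fill a 50 mL tube or small jar to the brim and cap it tightly, which keeps the carbon dioxide in, holds the pH near 7.4 and stops sloshing. Carry it in a padded, light-tight box at room temperature, without ice.

Open both eyes right away and remove the cornea, lens and vitreous, because an intact globe gets little oxygen. I'd keep the spare as an eyecup until you need it, since that protects the retina and leaves the pigment epithelium attached. If you can't finish dissecting at the rig, carry it isolated and move it with a wide-bore pipette.

Have the holding chamber already bubbling before you leave, with 100 mL or more, a loose lid and mesh keeping the bubbles off the tissue. Label the containers so you can tell left from right in the dark.

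If the shared room has no gas, bring sealed bottles of bubbled Ames' and change the dish every five to ten minutes. For longer spells without carbogen, use a small portable cylinder, or HEPES-buffered Ames' at pH 7.4, pre-gassed with pure oxygen. Give the tissue 20 to 30 minutes in warm bicarbonate Ames' before recording.

The shared room is a bigger risk than the walk. Agree on a lights-off slot, cover indicator LEDs, and keep your tools and dishes away from anyone's fixative or detergent. Do one trial run without tissue, checking pH and temperature on arrival, then compare your first few preparations' dim-flash responses with your usual ones.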